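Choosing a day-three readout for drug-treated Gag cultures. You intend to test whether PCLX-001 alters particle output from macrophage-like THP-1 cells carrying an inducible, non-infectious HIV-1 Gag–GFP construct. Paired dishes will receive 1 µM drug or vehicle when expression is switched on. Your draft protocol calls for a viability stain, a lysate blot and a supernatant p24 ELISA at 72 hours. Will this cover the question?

Pellet the particles through sucrose and blot them for Gag, and use that as your measure of release. With this treatment, supernatant p24 climbs roughly threefold even though particles can no longer be detected. ELISA adds soluble antigen to particle-associated antigen, so blocked assembly looks like extra budding. Your other two assays will give no warning, because cellular Gag is unchanged and viability is normal at 1 µM.

You will need an ultracentrifuge.

1. Collect supernatant from treated and vehicle dishes at 72 hours, allowing extra for a recovery control.
2. Centrifuge at 3,000 g for 10 minutes to remove cells and debris, and keep the liquid.
3. Prepare the control by spiking a treated sample with 4 ml of vehicle supernatant. Process it with the other samples.
4. Layer the samples over 20% sucrose, using equal volumes for the treated and vehicle comparison.
5. Spin at 35,000 rpm in an SW 55 Ti rotor for 1 hour at 4°C. This is the essential step, since particles cross the cushion while soluble protein stays above it.
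6. Remove the liquid and resuspend each pellet in 100 µl.
7. Blot 30 µl for Gag, and choose an exposure within the linear range.

If the vehicle or spiked lane is empty, correct recovery or detection and repeat the run. If both contain Gag and the treated lane is empty, record release as below detection, since a blank lane cannot establish zero.

If you also run the ELISA and find it raised, the additional antigen is most likely unassembled Gag, which could be released by living cells or leak from damaged ones. A normal stain does not settle this, as it can miss cells that have already lysed. Do not raise the dose to 2 µM, which is toxic. Label the ELISA result as total extracellular p24, and draw your conclusion about release from the pellets.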